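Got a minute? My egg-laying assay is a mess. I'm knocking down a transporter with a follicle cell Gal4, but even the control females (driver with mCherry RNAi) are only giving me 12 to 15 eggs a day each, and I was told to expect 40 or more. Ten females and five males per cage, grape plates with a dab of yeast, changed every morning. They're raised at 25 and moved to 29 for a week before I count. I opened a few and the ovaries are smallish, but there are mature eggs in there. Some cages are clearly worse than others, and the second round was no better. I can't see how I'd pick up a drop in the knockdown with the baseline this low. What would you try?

I'd feed them more first, since smallish ovaries and uneven cages suggest too little yeast. Give them plenty of fresh, wet paste daily, including the whole week at 29. Keep the humidity around 60 percent so it stays moist, and allow two days in the cage before counting.

Next I'd suspect the week at 29, which can reduce laying and male fertility. Start with young, mated females from uncrowded bottles, add ten fresh wild-type males, and shorten the shift to three or four days if that gives enough knockdown.

To separate these, run well-fed controls and wild-type females at both 25 and 29, three cages each. If all recover, it was food. If only the warm cages lag, it's heat. If only driver females lag, try another follicle cell driver.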